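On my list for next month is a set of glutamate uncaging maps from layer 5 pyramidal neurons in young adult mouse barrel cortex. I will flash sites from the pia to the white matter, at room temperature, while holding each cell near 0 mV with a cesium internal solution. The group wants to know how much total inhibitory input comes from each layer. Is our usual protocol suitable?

Uncaging recruits parvalbumin interneurons, and that matters when the goal is excitatory input strength. In that case their inhibition hides part of the upper-layer signal, and I would map with and without silencing them. Here I am measuring total inhibition, so their output belongs in the result. Turning them off would remove much of what I have been asked to record. I will run standard uncaging, integrate the outward currents at each site, subtract expected spontaneous activity, and report the totals by layer with all interneurons active.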